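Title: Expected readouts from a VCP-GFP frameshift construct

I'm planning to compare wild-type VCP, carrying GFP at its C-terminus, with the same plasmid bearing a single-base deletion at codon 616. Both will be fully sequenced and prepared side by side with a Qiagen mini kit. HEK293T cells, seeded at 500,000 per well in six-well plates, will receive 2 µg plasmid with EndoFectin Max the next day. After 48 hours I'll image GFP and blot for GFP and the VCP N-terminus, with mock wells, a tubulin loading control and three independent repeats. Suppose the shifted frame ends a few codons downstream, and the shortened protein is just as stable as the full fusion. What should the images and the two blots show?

Let's imagine we got a misleading result with clean mocks and even tubulin, and work backwards. Neither control reports DNA delivery, so could a dark mutant well just be poorly transfected? Delivery would have to fail almost completely in all three repeats. With plasmids differing by one base, prepared together and put into HEK293T cells, we expect only modest variation. The truncated band on the N-terminal blot will also show us directly that the mutant got in.

Could the premature stop destroy the message? Efficient nonsense-mediated decay usually needs a splice junction downstream of the stop, and an ordinary cDNA construct has none, so we expect little loss. Could ribosomes restart and make GFP anyway? After translating more than 600 codons they rarely do, so we would get a trace at most.

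Now we can draw the result. Wild-type wells should show mainly cytoplasmic green fluorescence with some nuclear signal, while mutant wells should look essentially like mock. On the GFP blot, we expect the fusion at roughly 120–125 kDa in the wild-type lane and nothing corresponding in the mutant or mock lanes. On the N-terminal blot, every lane should have endogenous VCP at about 97 kDa. The wild-type lane adds the fusion band, and the mutant lane adds a band at roughly 70 kDa of broadly similar intensity, given equal stability. The mutant goes dark because translation stops before GFP, even though its shortened VCP is still there.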